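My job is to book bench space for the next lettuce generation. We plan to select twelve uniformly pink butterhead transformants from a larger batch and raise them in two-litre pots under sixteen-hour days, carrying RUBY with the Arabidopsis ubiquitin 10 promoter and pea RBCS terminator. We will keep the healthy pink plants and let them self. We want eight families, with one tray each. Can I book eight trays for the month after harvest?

I would be promising offspring on the strength of how the parents look. That becomes optimistic when something spares growth but blocks a later step in reproduction. RUBY can do this: driven by lettuce's own ubiquitin promoter, it gives sturdy, deep red plants that set about 0–50 selfed seeds, apparently through male sterility. With those, I could end up with empty trays.

But that trouble goes with strong expression, and which cassette do we have? Arabidopsis ubiquitin 10 with the pea terminator is the weaker one, whose pink transformants nearly all set seed. It is the very cassette one would choose for getting progeny. Twelve parents for eight families also leaves room for the odd ordinary failure.

So I'll let them self, collect each plant's seed separately, and book the eight trays.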